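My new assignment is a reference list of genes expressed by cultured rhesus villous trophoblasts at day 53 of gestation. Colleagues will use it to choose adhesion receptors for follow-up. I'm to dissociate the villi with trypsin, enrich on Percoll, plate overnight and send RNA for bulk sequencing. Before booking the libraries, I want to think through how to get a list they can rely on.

Bulk RNA won't tell me which cell supplied a receptor transcript, so the list depends chiefly on what is in the dish. A short digestion sounds cleanest, but here it would leave me with only about two-fifths vimentin-negative, cytokeratin 7 (CK7)-positive trophoblasts. Something like half the cells would express both proteins. Whether those are another sort of trophoblast is an open question, and I'd be blending their transcripts into the reference while a CK7 stain reassured me.

The fourth through eighth digests give better than nine-tenths of the population I want. Nor would I be paying in extra stromal cells, which remain close to 1% in either Percoll-purified culture.

I'll therefore collect eight supernatants at 37 °C. The first two get 10 minutes without mixing, at 0.1% and 0.2% trypsin respectively. Each remaining one gets 30 minutes with mixing at 0.2%. Beside every RNA well I'll plate a collagen-coated coverslip to stain for CK7, vimentin and nuclei after a day. The libraries will come from the last five supernatants, pooled and verified with both antibodies.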